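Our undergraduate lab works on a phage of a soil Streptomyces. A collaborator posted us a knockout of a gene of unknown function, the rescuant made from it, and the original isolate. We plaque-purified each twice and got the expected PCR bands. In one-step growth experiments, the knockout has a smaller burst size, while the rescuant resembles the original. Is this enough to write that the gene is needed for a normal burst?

Not yet. You need whole-genome sequences from the three lysates that went into those experiments.

A rescuant is persuasive because it supposedly keeps everything in the knockout except the knockout itself. Your bands do not test that. Suppose the knockout picked up a harmful mutation after the repair was made, or the rescuant tube really holds a descendant of the original isolate. Either could give your result with the gene playing no part. Your own plaque picks could also have fixed variants. Pairs from experienced labs can pass the locus check while differing by a dozen or more mutations that change proteins, although the evidence is too narrow to give odds for your phage.

Stop passaging, send DNA from each lysate for sequencing, and align all three read sets to a single reference. Call substitutions and indels, inspect coverage for large deletions, and assemble unmapped reads to look for foreign DNA. Confirm where the knockout starts and ends, and write down any repeats you cannot resolve.

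Next, make a table with a row for each variant. Give its coding effect and, for each stock, calculate frequency = reads supporting the variant / all reads covering the site. Values well between zero and one suggest a mixed stock.

Now compare the knockout and rescuant columns, which is the decisive part. Outside the repaired region, essentially every near-fixed knockout variant should appear in the rescuant. Those in both cannot by themselves account for the burst difference. Those in just one might, and many on each side make the stated pedigree doubtful.

If only the intended change remains, attribute the smaller burst to it, mentioning any overlapping or adjacent genes it could affect. If the rescuant fails but the original isolate matches, use that as your control.

If neither matches, your idea may still be right, since many mutations do nothing measurable. Remake the pair from one clone and sequence again, or check that independent knockouts have small bursts while several gene-intact strains do not.

If you must write now, give the burst sizes and add, "Only the target locus was verified, and other mutations have not been excluded."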